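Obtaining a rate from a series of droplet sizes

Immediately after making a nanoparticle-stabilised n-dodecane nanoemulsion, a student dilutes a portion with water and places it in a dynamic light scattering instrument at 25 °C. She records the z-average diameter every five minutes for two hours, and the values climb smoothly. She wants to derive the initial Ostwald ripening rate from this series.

A hasty fit of diameter cubed would overstate the rate eightfold, because the rate is defined using radius. The z-averages themselves are suitable. They become unreliable over weeks of storage, when such emulsions can broaden behind a steady reading and need analytical centrifugation. This series covers the first two hours of a fresh, diluted sample, when light scattering does follow growth.

The usual analysis follows from how the oil moves. Curvature raises the solubility at a droplet's surface by an amount approximately proportional to 1/r, where r is its radius. Oil therefore diffuses from small droplets to large ones. The concentration difference acts over a distance of order r, so the flux, and hence the growth of the typical radius, scales as 1/r². Writing dr/dt = K/r², with K constant, and integrating gives r³ = r₀³ + ωt, where ω = 3K.

She should halve each z-average, cube it and plot the result against time. After confirming approximate linearity, she can report the fitted slope ω in nm³/s as the initial rate, without extrapolating it over weeks.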